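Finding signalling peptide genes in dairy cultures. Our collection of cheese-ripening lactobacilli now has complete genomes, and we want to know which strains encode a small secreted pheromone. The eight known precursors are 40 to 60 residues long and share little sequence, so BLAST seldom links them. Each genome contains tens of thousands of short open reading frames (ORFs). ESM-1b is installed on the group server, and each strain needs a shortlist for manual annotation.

A quick cosine search could label a carrier strain negative, because cosine can miss a real relative with all eight queries.

1. Extract ORFs of 30–150 residues from all six frames, since gene callers overlook small genes.
2. Embed ORFs and full-length precursors, averaging over residues. Do not normalize, because Euclidean distance on unit vectors reproduces the cosine ranking.
3. **Rank by Manhattan distance, Σ|qᵢ − xᵢ|, between query q and ORF x, smallest first.** This choice matters most, and Euclidean distance also works. Both retain vector length, which may help exclude unrelated ORFs.
4. Confirm that known precursors retrieve one another in the top five against a whole genome, excluding self-matches. Small backgrounds can conceal failure. Evidence is limited and other labs report mixed results, so let this check settle the metric.
5. Plot each query's 50 smallest distances. Favor ORFs repeatedly in the top two and followed by a gap.
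6. Inspect leaders and neighboring export genes, because false positives are common.
7. Record "not detected" only after step 4 passes.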